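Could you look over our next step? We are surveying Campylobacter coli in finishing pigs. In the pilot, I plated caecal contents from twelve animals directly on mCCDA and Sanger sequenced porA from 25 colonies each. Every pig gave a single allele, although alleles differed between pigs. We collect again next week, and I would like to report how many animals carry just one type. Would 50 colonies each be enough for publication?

Put that effort into sequencing whole samples. Fifty matches would tighten the 95% limit, 1 − 0.05^(1/n), to about 6%, but only for colonies you can pick. With chicken caeca, picks often miss a co-dominant type on the same plate and can all come from a type contributing roughly a fifth of direct reads. That evidence is limited and may not transfer to pigs, so check it this way.

Mix each sample, freeze some and plate some. Take your usual picks, then collect all remaining growth, including confluent areas. Extract both the sweep and the frozen material, bead beating the latter, and dilute tenfold to start.

Confirm that your primers cover C. coli. Amplify the porA short variable region in triplicate with a proofreading polymerase and sequence deeply, including blanks and a known mixture. Filter artefacts from the exact variants and equalise depth.

Direct reads estimate abundance, while sweeps show what grows. If your picks missed a type at frequency p, a tiny (1 − p)^25 signals systematic disagreement. Meanwhile, claim neither dominance nor single-type carriage for the pilot.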